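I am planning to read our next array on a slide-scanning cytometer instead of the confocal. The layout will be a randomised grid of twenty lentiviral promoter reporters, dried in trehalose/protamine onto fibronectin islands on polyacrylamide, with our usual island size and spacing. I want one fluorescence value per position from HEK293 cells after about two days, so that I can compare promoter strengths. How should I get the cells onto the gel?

My instinct is to rinse the print and later wash away floaters, but both steps increase cross-contamination between islands in this system. Changing the reader and shuffling the layout won't alter that. I need each position to represent its own promoter, while accepting that a few cells may still express a neighbour's construct.

I'll seed straight onto the unrinsed print, wait 30 minutes at room temperature and incubate without changing the medium. A rinse goes into my protocol only if it beats unrinsed dishes from the same print run.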